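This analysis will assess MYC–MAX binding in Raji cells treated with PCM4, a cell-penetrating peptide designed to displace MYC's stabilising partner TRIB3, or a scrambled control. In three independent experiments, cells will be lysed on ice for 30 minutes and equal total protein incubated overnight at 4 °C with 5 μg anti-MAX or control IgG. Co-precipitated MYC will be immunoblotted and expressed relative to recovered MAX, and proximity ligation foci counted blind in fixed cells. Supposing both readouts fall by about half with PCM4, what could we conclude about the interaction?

Both readouts depend on how much MYC is present as well as how readily it binds MAX. That matters here because PCM4 is designed to remove a stabiliser, and MYC normally turns over quickly, with a half-life of roughly half an hour. If MYC levels halved and its binding were unchanged, both signals could fall by about half. Loading equal total protein and normalising to recovered MAX would not correct for this, and the assays would agree because they share the same dependence.

We will therefore blot MYC and MAX in the input lysates and measure MYC staining in parallel fixed cells. A similar fall in total MYC would be sufficient to explain the result. Impaired association would be supported if complexes fell substantially more than MYC did, or stayed low when MYC levels were matched by brief proteasome inhibition in both groups or by expressing stabilised MYC.

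Without those measurements, we could conclude that PCM4-treated cells contain roughly half as many MYC–MAX complexes, but not that PCM4 weakens the interaction.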